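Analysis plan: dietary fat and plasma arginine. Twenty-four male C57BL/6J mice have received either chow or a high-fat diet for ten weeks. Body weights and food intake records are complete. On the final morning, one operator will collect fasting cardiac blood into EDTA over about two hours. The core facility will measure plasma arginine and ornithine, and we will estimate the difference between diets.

Mouse blood held on ice for about two hours can yield plasma arginine below 20 µM and ornithine above 150 µM, probably through arginase activity, even after a clean draw. Although the evidence is preliminary, such a loss would dwarf a dietary decrease of around a quarter.

We will therefore stagger the mice, centrifuge each tube immediately, quick-freeze the plasma for storage at −80°C, and log draw-to-freeze times. Before averaging, we will flag very low arginine paired with high ornithine. Delayed samples will not count as circulating levels without validation against promptly separated plasma.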